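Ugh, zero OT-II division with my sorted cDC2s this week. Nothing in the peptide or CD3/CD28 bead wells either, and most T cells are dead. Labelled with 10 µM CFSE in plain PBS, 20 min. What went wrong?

The CFSE most likely killed your T cells. Using 10 µM for 20 minutes without protein is harsh, and the failed bead wells point away from your DCs because beads don't need them.

For the next run:

1. Resuspend the T cells at 5 to 10 million per mL in warm PBS with 0.1% BSA, which buffers the toxicity.
2. Mix rapidly with an equal volume of freshly diluted dye to give 1 to 2 µM, and incubate for 5 to 8 minutes at 37°C.
3. Quench with five volumes of cold medium containing 10% FCS, then wash twice.
4. Recount, plate 50,000 live cells per round-bottom well, and read at about 72 hours.

Before spending another sort, compare unlabelled, gently labelled and 10 µM labelled cells with beads. Check viability the next morning, since dye toxicity can be delayed, and division on day 3. If only the 10 µM cells die, you have your answer. If unlabelled cells die too, check their viability straight after isolation and make fresh medium, including 50 µM 2-mercaptoethanol, which mouse T cells need.

Should gentle CFSE still cost you cells, CellTrace Violet at 2.5 to 5 µM is usually better tolerated.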